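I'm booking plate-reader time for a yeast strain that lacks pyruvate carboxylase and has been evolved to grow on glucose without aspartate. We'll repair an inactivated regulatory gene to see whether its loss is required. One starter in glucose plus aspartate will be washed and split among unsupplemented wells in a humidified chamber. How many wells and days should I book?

Evaporation is the standard objection to long runs, but your humidified chamber addresses it.

The number of wells matters less than their shared history in a medium that may reward undoing your repair. Whenever an alteration slows reproduction, cells that get around it become overrepresented. Macrophages edited to remove the kinase WNK1, for instance, tend to yield clones that retain it, probably because true knockouts die during expansion.

Many mutations could inactivate your regulator again. If they improve growth in the starter, one early event could seed every well, giving apparently reproducible evidence that the original mutation was unnecessary.

A rescuing supplement doesn't make the test substrate harmless. In evolved, enolase-deficient E. coli, revertants probably gather suppressors on glycerol plus succinate, whereas xylose plus succinate delays escape beyond five days. Your yeast needs its own check. Compare the present starter with a glucose-free candidate, such as ethanol plus aspartate, using eight verified colonies in each. That makes sixteen test wells and sixteen supplemented viability wells, plus the parent from both media. Book at least five days, plot each culture separately, and sequence the repaired gene wherever an unsupplemented revertant grows.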